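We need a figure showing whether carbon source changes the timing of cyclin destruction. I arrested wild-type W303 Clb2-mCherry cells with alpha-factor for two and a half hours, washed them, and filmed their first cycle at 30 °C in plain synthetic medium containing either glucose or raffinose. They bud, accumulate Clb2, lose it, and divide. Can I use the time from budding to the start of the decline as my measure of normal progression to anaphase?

Yes, you can. A Clb2 decline becomes misleading when cells are emerging from hours in a microtubule poison. They then have kinetochores to recapture, and APC/C frequently turns on before that job is finished. Your cells waited in G1 under alpha-factor and built their spindles afterwards in drug-free medium. They had no prolonged checkpoint arrest to slip out of, so the ordinary interpretation applies and a Mad2 reporter is unnecessary.

Subtract background, average Clb2 over each mother and its bud, and smooth the traces with the same settings for both sugars. Mark bud emergence and the first frame of sustained decline, then take the difference for each cell. Starting the clock at budding is sensible because it removes variation in how quickly cells escape the pheromone.

Plot the distributions for each sugar and each independent culture, and say how many cells had not begun degradation when filming ended, since dropping them would make the slower condition look faster. Label the axis "time from budding to onset of Clb2 degradation".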